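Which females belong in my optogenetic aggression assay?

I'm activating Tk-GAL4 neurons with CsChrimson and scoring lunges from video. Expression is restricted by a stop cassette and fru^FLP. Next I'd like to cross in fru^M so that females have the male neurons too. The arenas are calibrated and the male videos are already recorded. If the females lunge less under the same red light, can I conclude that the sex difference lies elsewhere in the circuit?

Accepted answer: That conclusion requires females with the whole cluster, and your cross doesn't guarantee it. They would be fru^M/fru^FLP, and the allele opposite fru^M matters. With the fru^4-40 deficiency there, females get the male complement. With wild type there, they get an incomplete one, despite having just as many FruM-producing copies. Since fru^FLP is hypomorphic, you can't assume it acts like either. Fewer lunges might simply reflect fewer neurons being stimulated.

Switch to Otd-nls:FLPo, breed fru^4-40 into the CsChrimson stock, and test fru^M/fru^4-40 females. Record new males with the same labeling, including +/+, +/fru^4-40 and fru^M/fru^4-40, and add females lacking fru^M. If you run fru^M/+ females, analyze them on their own.

After filming, dissect the flies and check projections, FruM staining and cell number, including dim cells. You are looking for around five or six per side.

Expect even fully equipped females to lunge much less than males. Once you have verified their cells, you can say that missing Tk-GAL4 neurons don't explain that difference.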